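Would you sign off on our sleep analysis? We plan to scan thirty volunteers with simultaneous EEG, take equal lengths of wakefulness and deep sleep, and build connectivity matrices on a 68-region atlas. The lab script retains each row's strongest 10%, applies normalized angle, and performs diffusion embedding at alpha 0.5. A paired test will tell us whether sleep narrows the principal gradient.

Your script keeps only the strongest features and then evens out their similarities. That can preserve a system's broad outline while concealing changes in it, because the changes may lie in what was removed.

With your atlas, only about seven connections per region survive. If sleep mainly alters the others, you could report a stable gradient when it actually contracts. These settings can overlook anaesthetic contraction in coarsely parcellated macaque scans, probably through such a loss of contrast. That evidence is modest, and for human sleep it supports only a suspicion.

I'd sign after one amendment: plan a wide spread of kernels and densities. In macaques, cosine or 50–90% density can catch what the defaults miss, and alpha hardly matters. Register one primary analysis, such as cosine at 10%, together with normalized angle at 10%, 50% and 90%, all at alpha 0.5. Confirm that each graph is connected, and raise everyone's density if one isn't. Compare sleep with waking within each setting, check that the directions agree, and report all four standardized effects.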